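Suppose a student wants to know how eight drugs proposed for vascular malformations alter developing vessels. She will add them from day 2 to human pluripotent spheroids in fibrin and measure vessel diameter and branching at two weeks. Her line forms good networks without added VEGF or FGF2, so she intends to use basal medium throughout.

**Do good controls justify her choice?**

No. In at least one line with similar controls in both media, DAPT prevents evident vessels with the factors but only thins and shortens them without.

**Should she simply supplement everything?**

No. In that line, supplementation understates vessel loss with LDN-193189, so either medium alone hides effects.

**What should she run?**

She should test every drug with and without 50 ng/ml VEGF plus 20 ng/ml FGF2, compare it with vehicle in the same medium, and score sheets and rounded cells alongside her vessel measurements.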